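An inhibitor's effect is the sum of everything it disturbs, although we habitually name it after a single target. Put streptomycin on a leaf to stop photosystem repair, and you also slow the clearance of zeaxanthin, a protective pigment. The connection appears indirect, and the clearing enzyme may be responding to the stalled repair.

Or give bacteria aminooxyacetate to stop them making hydrogen sulfide. You can get more gas, probably because related enzymes that use up sulfide are inhibited. In either case, a sound prediction has to include the process next door.

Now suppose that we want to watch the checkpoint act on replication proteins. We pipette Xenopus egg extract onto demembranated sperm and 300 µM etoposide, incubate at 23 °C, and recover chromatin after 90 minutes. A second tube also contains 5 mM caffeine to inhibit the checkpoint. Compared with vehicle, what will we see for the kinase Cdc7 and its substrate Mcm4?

The process next door is nuclear assembly, which must now happen in the drug's presence. And phosphorylation, like sulfide, reports a balance: Cdc7 adds phosphate, while the checkpoint recruits a phosphatase to remove it. Here, though, disturbing the other side would enlarge the expected effect, and we'd think the checkpoint stronger than it is.

Etoposide given this early can trap topoisomerase II on decondensing chromatin. Expect small nuclei and reduced Cdc7, with caffeine failing to bring that Cdc7 back. Expect Mcm4 phosphorylation to fall and caffeine to rescue it. That fall probably takes both changes, because normally there is kinase to spare.

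Laboratories don't all agree, so check by comparing additions at 0, 15 and 30 minutes. To study the checkpoint itself, see that nuclei have formed, add etoposide at about 30 minutes, and confirm activation independently, because Mcm4 should then stay hyperphosphorylated.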